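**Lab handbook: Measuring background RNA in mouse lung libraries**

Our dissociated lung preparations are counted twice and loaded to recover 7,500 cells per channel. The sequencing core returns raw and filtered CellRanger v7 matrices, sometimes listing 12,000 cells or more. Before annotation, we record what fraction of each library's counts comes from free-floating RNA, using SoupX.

1. Plot a log-UMI histogram. Excess calls plus a low peak suggest empty droplets, which can multiply SoupX's estimate.
2. If both appear, rerun with `--force-cells=9000`. This essential step limits calls to 20% above target.
3. Raise the cap if that peak vanishes, because good cells may be missing.
4. Cut at each library's trough, since depths differ. Spare populations with distinctive markers, which are probably real.
5. Recluster and run SoupX with the complete raw matrix. Check agreement across neighboring caps, because this procedure has had little validation.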